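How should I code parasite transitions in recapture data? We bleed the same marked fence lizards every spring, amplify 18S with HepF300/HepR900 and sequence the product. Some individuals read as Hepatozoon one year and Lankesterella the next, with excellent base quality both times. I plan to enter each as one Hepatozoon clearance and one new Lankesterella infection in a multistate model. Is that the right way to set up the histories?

Best answer: Code Hepatozoon as unknown at the second capture. Your primers were meant for Hepatozoon, but they preferentially copy eimeriorinids, including Lankesterella, when an animal has both. A lizard that kept its Hepatozoon and gained Lankesterella could produce exactly this history. Base quality only describes the dominant product, so your coding could create clearances that never happened.

Go back to the extract from every capture with a Lankesterella read, including first captures. Run a hemogregarine-specific PCR, such as the HEMO pair, or a melt-curve qPCR calibrated with your own controls, and sequence to verify any second peak. Gamonts on that day's smear also establish hemogregarine infection. A blank smear settles nothing, because light infections escape microscopy.

Enter verified double positives as co-infected, and use "Hepatozoon not detected" only when the independent molecular test is negative. Captures you cannot resolve stay unknown in the model.

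This bias is documented from few animals, and its strength is uncertain. Since your clearance rate depends on it, try your PCR on known mixtures of both templates.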